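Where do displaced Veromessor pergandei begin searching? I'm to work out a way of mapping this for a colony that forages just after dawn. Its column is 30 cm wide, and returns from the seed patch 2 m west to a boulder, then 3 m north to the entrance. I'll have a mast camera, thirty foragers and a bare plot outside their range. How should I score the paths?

This trip comes in two pieces. Anything replaying a piecewise route will produce kinks while still on course, so a kink is ambiguous evidence of being lost. If I chose the first one, I might map the ants' version of the boulder corner and put search a full segment early.

These foragers can change to the next leg with no boulder in sight and no pheromone underfoot, so I'll define search by headings. I'll record five minutes per ant and start a new segment at each turn beyond 60° that holds for 20 cm. Each heading gets measured from its segment's start, and each successive segment gets a Rayleigh test across ants.

If second segments are directed, and their confidence interval overlaps north, give or take about 3° for column width, I'll score retracing. That holds even if the westward run covers only 40–80% of its 2 m. Search goes on the map where the headings first lose a common direction.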